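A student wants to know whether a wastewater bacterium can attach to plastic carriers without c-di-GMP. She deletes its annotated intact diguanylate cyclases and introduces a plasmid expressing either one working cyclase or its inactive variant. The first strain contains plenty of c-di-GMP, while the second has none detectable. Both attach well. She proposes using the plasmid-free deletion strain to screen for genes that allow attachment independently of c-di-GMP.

**1. Has she shown that her screening strain lacks c-di-GMP?**

No, she has never measured it. A dead cyclase can lower a near-wild-type pool to below detection, and could also promote attachment without catalysis. Her screen might therefore recover ordinary c-di-GMP-dependent genes. Suppression has thin, mixed support across labs, so she must check her own organism.

**2. What should she do before screening?**

She should measure c-di-GMP and attachment in the deletion strain with empty vector, alongside both add-backs and wild type with empty vector, matching inducer, antibiotics and growth phase. Subtracting the empty-vector deletion value from each add-back gives that protein's effect. A riboswitch reporter should confirm levels on the carriers over time, because a nondetect is only an upper bound for one condition.

**3. What if c-di-GMP remains?**

The screen cannot then establish independence. She should seek pseudogenes retaining a catalytic domain after a premature stop, test them by expression against empty-vector and domain-deleted controls, and delete those that work. Each new strain needs measuring against its parent, since further sources may survive.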